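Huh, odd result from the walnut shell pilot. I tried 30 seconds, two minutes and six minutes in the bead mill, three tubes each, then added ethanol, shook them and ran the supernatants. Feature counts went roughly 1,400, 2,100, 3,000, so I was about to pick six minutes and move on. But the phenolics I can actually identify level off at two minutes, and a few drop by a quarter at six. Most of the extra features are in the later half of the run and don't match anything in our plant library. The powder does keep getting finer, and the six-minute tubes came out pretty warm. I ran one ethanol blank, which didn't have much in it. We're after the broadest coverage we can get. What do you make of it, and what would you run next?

I'd pick two minutes for now, and move the dry powder to a clean tube before adding ethanol. Your phenolics say extraction has levelled off by then, and I suspect many of the extra features come from the tubes. Beads and abrasive shell scratch even reinforced plastic, and ethanol then extracts additives and oligomers, which tend to elute late. An ethanol blank that never saw the mill wouldn't show them.

Heat and oxidation probably explain the falling phenolics and may add degradation products. Contaminants can also suppress their signal, which blank filtering can't undo. Some late features could be real lipids or waxes missing from your library, so it's worth one more experiment:

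1. Mill tubes with beads alone, and with beads plus baked sand, for all three times. Extract one set in the milling tubes and another after transfer, to see how much it helps with your tubes. Features that grow without walnut are background. The sand mimics the abrasion that beads alone miss.
2. Compare two minutes, six continuous minutes and six minutes in chilled 30-second bursts, in triplicate. Transfer each powder without beads or scraping, and normalise to the mass transferred. If cooling saves the phenolics, heat is responsible.
3. Grind some shell in a steel jar or agate mortar to similar fineness and extract in glass. Late features that persist are probably from the walnut.
4. Check the existing and new data for erucamide, oleamide, Irgafos 168 and repeating polymer series, since plastic debris can travel with the powder. Group adducts and fragments before recounting.

Judge coverage by reproducible features well above the matched blanks. If the extras prove real, use longer, chilled milling in steel. Otherwise, you'll gain more by extracting the transferred two-minute powder with both 70% ethanol and a less polar solvent such as ethyl acetate.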